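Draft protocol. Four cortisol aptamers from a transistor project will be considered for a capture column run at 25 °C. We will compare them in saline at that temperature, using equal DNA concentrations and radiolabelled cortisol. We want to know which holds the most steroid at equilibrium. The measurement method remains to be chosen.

Comments. One condition for several candidates can hide those suited to another, as alkaline buffer hides RNA-making enzymes that prefer mild acidity. On a transistor, an aptamer can likewise fall silent or reverse its signal at certain temperatures while still binding, probably because its refolding changes.

That requires a readout that depends on shape. You need only count bound steroid, and your label allows this whether or not the DNA moves. Ordinary equilibrium dialysis will do.

1. Separate each aptamer from labelled cortisol with a membrane that retains DNA, including a DNA-free control.
2. Equilibrate triplicates at 25 °C.
3. Count equal volumes from both chambers, and subtract free from total cortisol.
4. Rank the aptamers by the amount bound.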